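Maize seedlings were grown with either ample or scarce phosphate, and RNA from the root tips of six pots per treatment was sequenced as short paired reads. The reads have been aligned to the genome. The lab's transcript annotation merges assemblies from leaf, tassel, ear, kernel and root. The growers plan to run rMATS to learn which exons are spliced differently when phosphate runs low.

Start with how the counts arise. A cassette exon has inclusion junctions with a and b reads, and a skipping junction with s reads. Counting junctions alone, inclusion is approximately

PSI = (a + b) / (a + b + 2s).

Suppose the inclusion isoform exists only in kernels, while a root transcript shares its first junction. Then b = 0, yet PSI = a / (a + 2s) still moves with that root transcript. Such borrowing is a plausible, untested explanation for false calls. Deeper sequencing would only strengthen this signal, so lowering the P cutoff cannot guarantee its removal.

Both paths therefore need their own evidence. Pool treatments and require min(a, b, s) > 0, or, preferably, find each whole path in root long reads.

Because rMATS draws candidates from the annotation, extra isoforms can add many calls, real ones included. Rerun the same alignments with isoforms supported in either treatment, match events by coordinates allowing swapped paths, and flag calls unique to the merged annotation. Keep those that verify, and report unsupported calls divided by significant calls for each run.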